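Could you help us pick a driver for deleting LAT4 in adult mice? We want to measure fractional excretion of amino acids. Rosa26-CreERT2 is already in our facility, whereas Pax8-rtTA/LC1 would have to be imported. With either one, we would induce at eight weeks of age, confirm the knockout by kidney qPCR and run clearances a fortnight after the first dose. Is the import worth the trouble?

Yes, import Pax8-rtTA/LC1, as Rosa26-CreERT2 deletes only partially in kidney. You also need a later clearance date, because LAT4 protein outlasts its mRNA with both drivers. With Pax8-rtTA/LC1, cortex still holds around two thirds of its protein at a fortnight, when qPCR finds almost no transcript. You would risk underestimating the leak.

1. Give knockouts and littermate controls drinking water containing 2 mg/mL doxycycline and 2% sucrose for ten days, renewed every two to three days.
2. Dose again on days 28–30, and plan clearances for five weeks after the first dose.
3. At that time, take cortex from a few mice per genotype, leaving out the medulla, which is depleted sooner. Run qPCR and a membrane immunoblot on the same samples.
4. Normalize the bands to β-actin and subtract the knockout-to-control ratio from one to get protein loss.

If only the transcript has fallen, look again two to three weeks later. If neither has, check recombination and reinduce. Once both are down about 90%, run your clearances.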